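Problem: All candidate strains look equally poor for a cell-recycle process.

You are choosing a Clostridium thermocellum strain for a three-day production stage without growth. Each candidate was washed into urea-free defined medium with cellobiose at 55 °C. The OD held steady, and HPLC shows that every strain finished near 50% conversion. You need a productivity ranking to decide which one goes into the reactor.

Likely cause: Nitrogen starvation itself stalls fermentation after roughly 24 hours, perhaps by depriving glycolytic enzymes of ammonium. These endpoints cannot rank the strains' capacity.

Remedy: Repeat with urea restored, no sodium sulfate, and cysteine lowered tenfold to 0.01 g/L. Sulfur runs out after about one doubling, so use only samples from then onward. Calculate yields and rates from fermented cellobiose (moles consumed minus half the moles of glucose released). Rank strains within matching time intervals, because rates decline, particularly at 55 °C. Verify that each keeps fermenting past the first day.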